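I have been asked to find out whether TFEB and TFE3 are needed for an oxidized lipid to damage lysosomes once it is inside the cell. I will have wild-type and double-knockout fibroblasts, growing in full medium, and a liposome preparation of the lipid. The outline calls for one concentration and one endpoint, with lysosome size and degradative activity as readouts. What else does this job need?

Healthy lysosomes in the knockout would tell me little unless I knew the lipid was there. Fed fibroblasts of this genotype can accumulate less dextran and gain no detectable cholesterol from oxidized cholesteryl ester liposomes, so their protection seems to come from a lack of delivery. Other groups do not all see the same uptake behavior, which means I need numbers for our pair.

I'll add wells for measuring cargo at the endpoint and calculate content per milligram of protein, treated minus vehicle. Dextran goes alongside, although only the lipid measurement will settle the dosing, since general uptake markers can disagree.

Equal loads would let me keep the outline. With a lower knockout load, I'll try a grid of doses and times, each with its vehicle control, reaching higher for the knockout. Then I can compare lysosomes at several shared loads. Failing that, I'll try another delivery route or load cells before depleting the factors.

I'm booking the lipid assay first, and will assign a role after uptake only from cells carrying comparable amounts.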